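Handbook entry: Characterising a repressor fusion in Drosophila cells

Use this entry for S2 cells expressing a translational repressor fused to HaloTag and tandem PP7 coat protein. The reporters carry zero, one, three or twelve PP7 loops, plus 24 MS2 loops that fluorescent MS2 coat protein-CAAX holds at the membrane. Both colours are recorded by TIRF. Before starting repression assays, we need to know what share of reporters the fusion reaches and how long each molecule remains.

A hasty analysis would reject working reporters because their signal blinks, or join the blinks into one long binding event. Despite nanomolar affinity in vitro, tandem PP7 coat protein stays on a loop for roughly 3 to 4 s in cells, and the loop is repeatedly reoccupied. That estimate comes from one construct in a human cell line, so remeasure it here.

1. Record recruitment with about 100 nM far-red Halo ligand. Expose protein for 500 ms and RNA for 300 ms, every 2 s for 5 min. Long exposures blur unbound protein.

2. Score an mRNA positive after any colocalisation lasting at least 8 s, because demanding continuous signal discards functional reporters. Report fractions for cells with more than 15 mRNAs. As a rough guide, expect almost none without loops, half with one, and most with three or more. These fractions do not measure time occupied.

3. Record kinetics separately, using one loop, about 1 nM ligand and 100 ms exposures. Multiple loops hide departures behind overlapping visits, and one-loop intensity provides your single-molecule standard.

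4. Start with frames every 0.3 s, then adjust to a tenth of the pilot mean dwell, τ, or less. This choice matters most, since frames 10 to 15 s apart miss most visits.

5. Segment traces into on and off states with minimal gap bridging, to keep successive molecules apart. Fit the on times to an exponential, allowing for the detection limit and truncated tracks. Omit the 8 s filter, which retains only exp(−8 s/τ) of visits, about a tenth. Off times depend on concentration and labelling, so they do not give affinity directly.

6. Vary laser power, because bleaching shortens dwell as power rises. Also test a roughly tenfold weaker loop, which should shorten visits. If both checks pass and the RNA remains visible, read disappearance as dissociation, although a small photophysical contribution remains possible.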